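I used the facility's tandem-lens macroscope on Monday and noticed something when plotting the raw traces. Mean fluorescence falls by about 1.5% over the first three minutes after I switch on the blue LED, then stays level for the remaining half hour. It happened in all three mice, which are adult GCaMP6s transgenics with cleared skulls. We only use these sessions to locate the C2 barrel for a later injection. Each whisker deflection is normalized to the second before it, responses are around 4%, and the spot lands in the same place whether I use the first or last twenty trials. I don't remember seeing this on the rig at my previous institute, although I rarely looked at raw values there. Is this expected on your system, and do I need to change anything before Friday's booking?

A small early drop that levels off is normal for LED widefield imaging, and you don't need to change anything for Friday.

The likeliest cause is the LED warming up, since its output falls slightly until its temperature settles. A little fast bleaching, including autofluorescence from the skull and tissue, could contribute too. Your previous rig may well have done the same without it showing in normalized data.

It has no practical effect on your maps. A fall of 1.5% over three minutes averages less than 0.01% per second, which is hundreds of times smaller than your 4% response, and normalizing to the preceding second removes nearly all of it. You've also already done the most relevant check by showing that the first and last twenty trials put C2 in the same place.

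If you ever want a flat raw baseline, switch the LED on about five minutes early, with the light blocked while you position the mouse. For now, keep your usual routine, and save a sharp image of the surface vessels at the same position as the map to guide the injection.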